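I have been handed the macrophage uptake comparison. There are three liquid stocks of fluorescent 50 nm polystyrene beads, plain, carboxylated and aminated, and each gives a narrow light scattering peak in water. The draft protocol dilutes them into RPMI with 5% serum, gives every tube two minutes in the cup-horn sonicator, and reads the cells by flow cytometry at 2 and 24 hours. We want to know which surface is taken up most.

Sonication can itself aggregate aminated beads in serum-containing medium, even at settings that suit the other two surfaces. Identical handling could therefore have me comparing clumps with single beads and calling it surface chemistry. Vortexed aminated beads can stay mostly single at first, despite losing nearly all their zeta potential.

So I need unsonicated aliquots. After checking that each stock has a polydispersity index (PDI) below about 0.08, I will dilute it into medium, vortex half, sonicate half, and measure both immediately beside a medium blank. If only the sonicated half broadens, I drop sonication for that bead. If both look poor, I investigate medium, concentration and stock.

For each surface I will keep the gentlest treatment that repeatedly gives one main peak near bead size and a PDI around 0.2 or less, then confirm mostly single beads by electron microscopy. The evidence is narrow, so my own split decides.

Even vortexed aminated beads can cluster overnight. I will prepare them just before dosing and remeasure at 24 hours before interpreting that point.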